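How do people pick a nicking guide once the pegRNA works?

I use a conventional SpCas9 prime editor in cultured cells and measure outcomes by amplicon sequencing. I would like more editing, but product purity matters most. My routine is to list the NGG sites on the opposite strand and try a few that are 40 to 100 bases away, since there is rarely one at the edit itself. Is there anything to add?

Add NAG to the search, and run it on the edited sequence. You want PE3b guides, for which the edit changes the protospacer or creates the PAM. They largely avoid the simultaneous nicking that makes your usual guides prone to indels. Few targets overlap any given edit, so insisting on NGG often leaves none, although a weaker NAG site might serve. Test PE3b guides of both classes first, preferring NGG at equal selectivity. Experience with NAG is sparse, so accept a clean guide only when it also improves on having no second nick.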